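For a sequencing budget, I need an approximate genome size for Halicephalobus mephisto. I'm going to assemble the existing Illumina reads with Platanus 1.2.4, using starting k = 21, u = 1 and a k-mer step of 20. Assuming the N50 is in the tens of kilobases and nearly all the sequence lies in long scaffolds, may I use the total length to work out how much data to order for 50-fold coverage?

Yes, that total is a sensible figure to budget from. Assembly length becomes badly misleading for this nematode when a short-read run shatters, as Platanus does at a step of 1. The output then grows by roughly half, largely through pieces below 1 kb, even as real sequence drops out. A step of 20 gives a contiguous assembly without that gross inflation, and with nearly everything in long scaffolds you have no mass of small fragments padding the sum.

Add up the scaffolds of at least 200 bp and round the result to the nearest few megabases. Multiply by 50 to get the usable bases needed per sample, so that each 10 Mb of genome calls for 500 Mb of data. For paired 150 bp reads, divide the required bases by 300 to get the number of read pairs. Then add your facility's normal allowance for trimming, duplicates and reads from food bacteria.

A budget doesn't warrant further assemblies. Describe the number as an approximate assembly-based size and place the order.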